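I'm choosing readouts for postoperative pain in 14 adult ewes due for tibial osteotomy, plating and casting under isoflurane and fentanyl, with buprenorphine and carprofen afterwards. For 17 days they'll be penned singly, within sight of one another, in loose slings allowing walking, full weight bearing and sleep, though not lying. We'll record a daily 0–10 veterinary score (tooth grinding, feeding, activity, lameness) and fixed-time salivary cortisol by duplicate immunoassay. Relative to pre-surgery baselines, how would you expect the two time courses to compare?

I start with the assay. Salivary cortisol methods were largely developed on human saliva and assume a clean sample that tracks free plasma hormone. Sheep saliva is copious, alkaline and sometimes mixed with cud, but free cortisol still diffuses into it. With clean swabs and a buffered assay sensitive enough for low ovine baselines, I'd expect a substantial surge to show. Cortisol does adapt quickly, though, and analgesia blunts it, so daily sampling could miss the peak.

Then I wonder about the slings, since sheep normally lie down for hours. To dominate the readouts, slinging would have to suppress feeding or sustain cortisol release for weeks. These ewes can walk, sleep and see companions, so I'd expect a modest contribution that fades with habituation. It also explains lameness in one leg poorly, although the cast will contribute there. A baseline taken after sling acclimatisation would help.

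I therefore expect the clinical score to peak in the first one to three days and decline over one to two weeks, with lameness lingering. Cortisol should show at most a small, early rise, then sit near baseline while scores remain raised. I'd make the score primary, and wouldn't read normal cortisol as absence of pain.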